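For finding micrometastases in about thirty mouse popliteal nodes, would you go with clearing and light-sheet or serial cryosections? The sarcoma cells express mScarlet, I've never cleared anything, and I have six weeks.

I'd go with serial cryosections. Popliteal nodes are small enough to cut right through, mScarlet survives the processing, and learning clearing and 3D analysis could use up much of your six weeks.

- Fix in 4% PFA for about four hours at 4°C, wash, and leave in 30% sucrose until they sink, usually overnight. Keep them dark.
- Trim the fat without tearing the capsule, since early deposits often lie just beneath it. Blot, soak in OCT for 30 minutes, and freeze three or four nodes per block at the same depth, in an asymmetric pattern you have mapped.
- Cut at 15 to 20 µm at about minus 20°C, keeping every section. Expect roughly 50 to 100 per block, depending on node size.
- Collect onto three alternating series of charged slides. Scan one with DAPI, which samples every 45 to 60 µm, and store the others at minus 80°C for staining. If single cells matter, scan them all.

Use the first week to pilot a naive node, a likely positive node and a piece of primary tumour. Allow two weeks for cutting and two for imaging, leaving one spare. Book the slide scanner now, as imaging is the likely bottleneck.

Score blind, counting intact, nucleated cells with red cytoplasm. Macrophages take up reporter, so check granular signal with CD68 or CD45. In immunocompetent hosts, follicular dendritic cells can also retain it as a CD45-negative meshwork, which CD21/35 will identify. An empty green channel helps you spot autofluorescence.

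Clearing is the better choice if you need deposit volumes or 3D positions and your core already runs it on nodes. In that case, try a water-based method such as CUBIC or Ce3D on two spare nodes, because solvent methods can quench mScarlet. If you don't have convincing images by the end of week two, section the study nodes.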